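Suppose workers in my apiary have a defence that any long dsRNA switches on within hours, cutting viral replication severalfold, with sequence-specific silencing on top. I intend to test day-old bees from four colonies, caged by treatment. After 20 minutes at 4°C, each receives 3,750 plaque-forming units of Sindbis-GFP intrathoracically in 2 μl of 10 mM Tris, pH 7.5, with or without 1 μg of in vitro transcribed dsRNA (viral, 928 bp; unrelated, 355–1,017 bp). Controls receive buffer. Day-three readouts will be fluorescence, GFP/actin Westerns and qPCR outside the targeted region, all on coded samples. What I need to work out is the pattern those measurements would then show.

Long dsRNA would switch on the general defence within hours, while Sindbis needs repeated rounds of replication to build a day-three signal, so most viral growth would meet that defence. Only the viral dsRNA would also supply matching small interfering RNAs from the outset.

Could dsRNA, as a polyanion, simply obstruct infection? It would have to disable much of the inoculum, yet it lacks the sulfate groups of strong attachment inhibitors such as heparin, and is diluted roughly tenfold in haemolymph. Weak, reversible competition should mostly delay attachment. It would also act on both dsRNA groups in the same direction as the defence, leaving their order intact.

I therefore expect virus-only bees to have the brightest fluorescence, strongest GFP bands and most viral RNA. Unrelated dsRNA should lower these severalfold, roughly two qPCR cycles, and viral dsRNA should lower them further. Actin should stay steady, and buffer controls should show only autofluorescence, with no GFP band or specific amplification. Absolute levels will vary among colonies, but the ranking should hold.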